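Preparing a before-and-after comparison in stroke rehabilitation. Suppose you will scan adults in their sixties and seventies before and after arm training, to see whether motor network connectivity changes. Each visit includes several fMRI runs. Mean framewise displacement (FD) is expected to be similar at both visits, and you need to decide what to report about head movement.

Problem: Unchanged mean FD can conceal changed spikiness, frequency content or autocorrelation. In young adults, magnitude represents only about half the variance across FD features. Neither that structure in older patients nor the resulting connectivity bias is established.

Action: Begin by calculating FD mean, standard deviation, skewness, log maximum, wavelet band variances and Hurst exponents per run. Average within visits, standardize, and derive principal components from both visits together. Check whether about five cover nearly all the variance. Compare visits on those scores, and report the connectivity change adjusted for mean FD, then for mean FD plus components.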